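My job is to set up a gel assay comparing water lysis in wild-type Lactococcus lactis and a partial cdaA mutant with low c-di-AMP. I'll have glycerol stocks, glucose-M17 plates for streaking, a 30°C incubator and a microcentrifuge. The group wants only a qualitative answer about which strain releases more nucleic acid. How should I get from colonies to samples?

The obvious objection is that gels quantify poorly, but nobody needs a number.

What concerns me more is the unspecified stretch of growth before the test. Cells don't reset when moved. One cancer line, after several days short of serum, forms hardly any colonies in fully supplemented agar, and no one knows why.

My equivalent of that serum history is the last broth. If I pamper the mutant until harvest, it may survive the water, and I'd report no difference.

For these mutants, glucose-M17, heart infusion and added NaCl can all mask fragility despite washing, probably by altering turgor. Unsalted glucose-yeast extract broth lets it show. So I'll stop using glucose-M17 after the starters, pass both strains 1:100 into the unsalted broth, and collect 1.5 mL at an OD600 around 0.5. Washed pellets get 100 µL of water and a spin within a minute. Salt goes only into parallel mutant cultures, at 0.05, 0.1, 0.15 and 0.2 M, where rescue should give fainter bands.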